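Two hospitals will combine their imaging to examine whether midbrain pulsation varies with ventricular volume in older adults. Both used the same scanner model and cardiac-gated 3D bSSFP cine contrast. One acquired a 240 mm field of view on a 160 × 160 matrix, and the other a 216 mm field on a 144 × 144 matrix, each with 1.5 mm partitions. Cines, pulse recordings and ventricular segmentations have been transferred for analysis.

The standard approach is to match matrices and physical smoothing, estimate motion by phase-based optical flow, and pool the sites. Its weakness appears when a site acquires voxels beyond about 1.8 mm: displacement can remain inflated, perhaps because partial volume fluctuations resemble movement. Here, however, 240/160 and 216/144 both equal 1.5 mm. The hospitals have the same, sufficiently fine resolution, and pooling will proceed.

1. Pad the smaller volumes in image space, which preserves voxel spacing and gives both sites identical filters.
2. Extract amplitude A and phase φ with a six-orientation complex steerable pyramid.
3. Loop each heartbeat five times, retaining harmonics one through four in the phase differences Δφ.
4. Fit u to minimize Σ W·A²(∇φ·u − Δφ)², using every orientation, the finest two levels and Gaussian weights W with σ of four voxels.
5. Multiply by 1.5 to obtain millimetres, mask anything moving beyond 2.25 mm, and review the source images for flicker.

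Apparent midbrain displacement will be modelled against ventricular volume, allowing for age, heart rate and hospital.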